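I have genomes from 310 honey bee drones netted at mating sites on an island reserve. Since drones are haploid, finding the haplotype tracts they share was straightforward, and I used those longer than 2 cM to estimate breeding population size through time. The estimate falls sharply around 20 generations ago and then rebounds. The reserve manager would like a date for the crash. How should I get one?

Hold off on a date, because your nets may have caught brothers. Even correctly called tracts from ancestors less than 1.5 generations back can contribute to an IBDNe dip near generation 20. Keep your 2 cM cutoff, since raising it preserves the brothers' long tracts and weakens older estimates.

Labs report mixed results, and bees need their own benchmark. Simulate a smooth history with your sample size, marker density and recombination rate, recording genealogies. Remove true tracts younger than 1.5 generations and any calls overlapping them in the same pair. Compare curves before and after for both true and called tracts. If the effect applies, the dip should shrink substantially.

Real tracts cannot be aged this way. Instead, calculate each pair's summed tract length divided by map length, and drop one drone from each pair above a threshold. Try several, reaching a quarter or slightly below. This substitute is unvalidated and can inflate recent sizes if overdone, so calibrate it on the simulated drones. Give the manager the overall trend, and date a crash only with outside evidence such as colony records.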